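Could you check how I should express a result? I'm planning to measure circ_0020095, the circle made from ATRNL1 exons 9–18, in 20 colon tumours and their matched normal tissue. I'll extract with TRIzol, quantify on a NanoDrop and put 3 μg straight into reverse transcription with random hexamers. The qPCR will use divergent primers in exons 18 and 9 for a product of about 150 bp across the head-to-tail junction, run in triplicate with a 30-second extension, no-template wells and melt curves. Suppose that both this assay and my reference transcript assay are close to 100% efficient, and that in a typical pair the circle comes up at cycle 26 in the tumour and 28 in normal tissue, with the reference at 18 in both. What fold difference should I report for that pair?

Let's start with what the usual comparative Ct calculation assumes. It was developed for linear transcripts, and it needs a specific product, similar amplification efficiencies and a cDNA yield proportional to the input RNA. Our circle has no poly(A) tail, but random hexamers do not need one, and the divergent primers distinguish its junction from ordinary ATRNL1 mRNA.

We have put the RNA straight into reverse transcription, so could leftover genomic DNA contribute? On a normal chromosome, these primers point away from each other and give no exponential product. A tandem duplication could place exon 18 upstream of exon 9, but the breakpoints would almost certainly lie in introns, usually leaving far too much sequence for a 30-second extension and certainly not the expected 150 bp product. To create our difference, DNA would have to supply three quarters of the tumour signal while passing the melt check, which is very unlikely. It is also unlikely to matter against an abundant reference at cycle 18.

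We should also consider that reverse transcriptase can travel around a circle more than once, copying the junction repeatedly. That could inflate an absolute count or a circle-to-linear ratio. Here, though, we are comparing the same ten-exon circle under the same conditions, so any such gain should cancel. It would have to differ about fourfold between tissues to erase the result, and we have no reason to expect that.

So we take 26 minus 18 to get a ΔCt of 8 for the tumour, and 28 minus 18 to get 10 for normal tissue. The ΔΔCt is −2, and we report circ_0020095 as about fourfold higher in the tumour than in its matched normal tissue, normalised to the reference. Across the 20 pairs, we average the ΔΔCt values and then convert to a fold difference.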